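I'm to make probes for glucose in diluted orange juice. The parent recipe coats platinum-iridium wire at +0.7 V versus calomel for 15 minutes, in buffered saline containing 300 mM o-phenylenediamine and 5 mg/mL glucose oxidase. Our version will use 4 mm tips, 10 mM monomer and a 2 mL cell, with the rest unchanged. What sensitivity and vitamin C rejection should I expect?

One coating step has two jobs here, sealing a surface and capturing a catalyst, and we're thinning out the material that does both. A film that grows until it insulates can finish the first job even from a dilute bath. Nothing in that guarantees the second. Perhaps a rich bath carries more protein down as polymer precipitates, though that is unproven.

Our bath has thirty times more oxidase per monomer, which tempts me to predict a better probe. But I could get excellent vitamin C rejection with hardly any glucose signal. The little ascorbate that leaks through would then count for much more, and the juice would read too sweet.

So my forecast is that ascorbate blocking stays above 99%, while sensitivity may be about fiftyfold lower. Active loading can depend strongly on the monomer concentration itself, and the enzyme-to-monomer ratio is no guide to it. Labs disagree about this trend, so I need to check it on our wires.

I'll coat several at 300 mM and several at 10 mM, calibrate glucose toward saturation, and keep the recipe with the lowest ratio of ascorbate current to glucose current at juice concentrations. If we need a saving, I'll hold the monomer at 300 mM and cut the enzyme to 1 mg/mL, which should cost no sensitivity.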